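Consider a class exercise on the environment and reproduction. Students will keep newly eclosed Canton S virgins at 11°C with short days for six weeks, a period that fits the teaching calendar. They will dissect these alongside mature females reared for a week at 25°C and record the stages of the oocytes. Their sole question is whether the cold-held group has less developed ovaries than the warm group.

The choice of week matters greatly when an experiment needs nearly every Canton S female to be free of yolk. That condition is short-lived. Fewer than a tenth have yolk at three weeks in the cold, whereas about half have it at six to nine weeks, so a study of deep arrest must be timed accordingly.

This exercise asks only for a difference from mature warm flies. All of those should contain yolk, and a group in which about half lack it is plainly less developed. The same direction of difference is expected at one, two, three, nine or twelve weeks. A preliminary series of dissections would add work without changing the answer.

The ordinary two-group comparison is therefore sound. Set up several vials per condition, code the samples so that students cannot tell their origin, and record the most advanced oocyte stage in each female. Compare the groups using vials as replicates, and state how long each was held. Keep the six-week date that suits the calendar.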